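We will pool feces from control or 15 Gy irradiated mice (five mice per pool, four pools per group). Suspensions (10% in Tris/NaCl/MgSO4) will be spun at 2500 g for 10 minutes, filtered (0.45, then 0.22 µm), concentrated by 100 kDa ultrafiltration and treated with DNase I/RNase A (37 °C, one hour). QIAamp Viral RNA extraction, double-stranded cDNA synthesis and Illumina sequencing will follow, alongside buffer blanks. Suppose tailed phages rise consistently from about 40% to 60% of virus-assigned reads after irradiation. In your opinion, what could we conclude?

I first need to know what ends up in this library. Spinning and filtering remove nearly all bacteria, the 100 kDa membrane retains virions, and the nucleases digest exposed nucleic acid. The QIAamp kit recovers DNA as well as RNA, so with no DNase step after extraction, I would expect tailed phage genomes alongside cDNA from RNA viruses.

Could surviving bacterial DNA produce the rise? Prophage sequences in it could be classified as tailed phages, and buffer blanks wouldn't reveal that. But the buffer supplies magnesium for DNase I, and an hour at 37 °C should remove most free DNA, leaving some protected in vesicles. To get from 40% to 60%, I would need 50 extra phage reads for every 100 original viral reads. If prophages make up roughly 5% of bacterial DNA, that takes about 1,000 extra bacterial reads, specifically in the irradiated pools. Such gross contamination is unlikely after this preparation, and it would be obvious from bacterial housekeeping genes in the same data, so I don't favour that explanation.

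What does limit my wording is that these are proportions. The ratio of tailed phage reads to other viral reads has risen 2.25-fold, which could come from more phages, a fall of about 55% in everything else, or some of each. That leaves the compositional shift intact, but doesn't tell me which population moved.

I would conclude that irradiation shifted the recovered fecal virome toward tailed phages, by about 20 percentage points of virus-assigned reads, consistently across four pools per group. The method supports that reading. Prophage induction is a plausible explanation, but claiming it, or an absolute increase in phages, would take spike-in or qPCR quantification and evidence linking the enriched phages to resident prophages.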